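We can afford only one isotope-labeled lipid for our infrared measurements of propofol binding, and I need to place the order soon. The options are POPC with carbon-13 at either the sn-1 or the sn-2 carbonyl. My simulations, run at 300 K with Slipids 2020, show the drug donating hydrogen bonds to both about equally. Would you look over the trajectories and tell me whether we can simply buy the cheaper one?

Hold the order, because the tie could come from your parameters. Despite better headgroups and an unchanged area, Slipids 2020 distorts the top of sn-1 and puts both carbonyls equally deep.

Simulate drug-free bilayers with that version and the original. Check C2 and C3 order parameters against NMR, flagging sn-1 hydrogen pairs that differ by over 0.02. Measuring from the midplane, require |z(sn-2)| − |z(sn-1)| for the esters to exceed its block-averaged error. The original should do better. Nothing guarantees that propofol's preference will change, so recount its bonds with the original before buying.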